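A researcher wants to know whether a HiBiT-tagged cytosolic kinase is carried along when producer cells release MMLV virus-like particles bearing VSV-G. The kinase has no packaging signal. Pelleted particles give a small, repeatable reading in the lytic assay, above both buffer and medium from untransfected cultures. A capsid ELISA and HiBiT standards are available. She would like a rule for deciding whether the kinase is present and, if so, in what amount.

Light from her well has three possible sources: reagent, tag and the particles themselves, which can give signal even when untagged. Her blanks omit the third, so exceeding them proves nothing about the kinase.

Subtracting buffer removes the reagent term, leaving T, the sum of specific signal S and particle background. An untagged preparation leaves only background, U. In the linear range, background scales with particle input, so moving from untagged input Pu to tagged input Pt gives U × (Pt/Pu). Therefore, S = T − U × (Pt/Pu). Both components shrink together on dilution, which is why linearity cannot separate them.

To obtain these terms, she prepares about three independent batches with untagged kinase, produced and pelleted alongside tagged batches. She measures capsid in each, then reads undiluted, tenfold and hundredfold dilutions together with buffer and standards.

Batch variation alone can leave a positive remainder. She therefore claims detection, and uses the curve, only when S exceeds three standard deviations of the untagged batches at that input. Anything less is undetected above particle background, and a narrow pass needs an immunoblot.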